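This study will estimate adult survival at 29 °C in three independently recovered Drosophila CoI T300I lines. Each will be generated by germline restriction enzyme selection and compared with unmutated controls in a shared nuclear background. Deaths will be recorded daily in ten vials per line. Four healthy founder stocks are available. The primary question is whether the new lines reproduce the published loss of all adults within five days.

Predictions will be conditional on mitochondrial haplotype, because T300I lethality requires CoIII leucine 109. The otherwise harmless alternative, proline, predominates in stocks, occurs in w1118 and restores survival.

Before crossing, we will compare founders' full mtDNA coding sequences with the original mutant's. The closest homoplasmic leucine match will supply the maternal line and controls. Both sites will be confirmed before a pilot assay.

Only homoplasmic T300I lines with leucine will enter the replication test. Any proline lines will be analyzed separately, with control-like survival expected, and replaced using a leucine donor. Pooling them would obscure the lethality.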